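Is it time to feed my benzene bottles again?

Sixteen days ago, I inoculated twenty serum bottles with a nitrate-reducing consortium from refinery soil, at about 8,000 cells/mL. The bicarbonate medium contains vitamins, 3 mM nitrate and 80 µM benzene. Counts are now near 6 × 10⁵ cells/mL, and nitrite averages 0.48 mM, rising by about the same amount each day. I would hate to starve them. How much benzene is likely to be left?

Probably almost all of it is left, so measure before feeding. Dividing your nitrite by 10 to 15 would suggest that about half is gone. However, in such a dilute transfer, organisms that never attack benzene can account for both the growth and the nitrite. They appear to use vitamins first, and a lean-looking recipe does not rule out background donors. Benzene degradation tends to come with a slowdown in nitrite accumulation, which you have not seen.

1. Log the current result as nitrate reduction, with benzene consumption unconfirmed and probably negligible.
2. Measure benzene in all twenty bottles by gas chromatography. This matters most, since some replicates can exhaust it while others remain idle. Add controls without inoculum, without benzene and without vitamins.
3. Follow nitrate and nitrite in those same bottles. Graph nitrite against nitrate used, and find where it drops below the one-for-one line. Graph benzene against nitrite to see whether its decline starts there.
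4. Sort the bottles into untouched, degrading and depleted groups instead of averaging by day, and base feeding on what each contains.
5. Follow likely degraders, such as Peptococcaceae, by multiplying their copy-number-corrected 16S share by the total count. Density alone says little about degradation.
6. Check the electron budget. With denitrification assumed, count two electrons per nitrite formed and five per remaining nitrate consumed. Subtract the benzene-free value, then compare with 30 per benzene lost, leaving room for biomass. If benzene-free bottles make similar nitrite, other donors are responsible.

Don't switch to background-corrected nitrite once degradation starts, either. Far less may accumulate than theory predicts, making your consumption estimate several times too low.

The evidence for this pattern is narrow, and the vitamins' role is inferred from timing. Let your own plots and controls establish where the transition falls.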